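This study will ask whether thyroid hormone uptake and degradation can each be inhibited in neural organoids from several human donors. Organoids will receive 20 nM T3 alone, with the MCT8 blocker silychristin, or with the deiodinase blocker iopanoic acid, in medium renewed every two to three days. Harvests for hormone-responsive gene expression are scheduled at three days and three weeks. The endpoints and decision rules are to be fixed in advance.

Both blockers slow the disappearance of T3 from organoid medium, after brief as well as prolonged treatment. Gene expression offers no such consistency: neither blocker reliably shifts it at three days, and both elevate it by three weeks. A rule equating blocked uptake with reduced expression would therefore fail at each harvest.

The primary endpoint will be the percentage of T3 removed, calculated as 100 × (cell-free concentration − culture concentration)/cell-free concentration. Silychristin at 100 µM or iopanoic acid at 30 µM will begin a day ahead of the hormone and continue with it. Medium will be sampled at a fixed 72 hours after a full renewal. Contrasts will be made within each donor line, and cultures with impaired viability will be excluded.

The secondary endpoint, at three weeks, will be 3,3′-T2 as a percentage of 3,3′-T2 plus 3′-T1, measured by LC-MS/MS from eight organoids in 4 mL. We expect roughly 40% in the control and silychristin arms and more than 90% with iopanoic acid.

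Transcripts will be reported descriptively, and each blocker will count as effective if it reduces T3 removal.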